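When does a missing response mean a missing ability? Indole protects Pseudomonas bacteria against an antibiotic, but mutants can seem unprotected at the usual dose and respond at another, possibly because their balance of defence and stress has shifted. A test tuned to the reference can miss ability in an altered candidate.

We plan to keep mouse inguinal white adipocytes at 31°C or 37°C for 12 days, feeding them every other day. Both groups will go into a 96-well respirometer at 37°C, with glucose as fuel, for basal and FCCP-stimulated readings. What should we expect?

Here too, altered cells are tested at the reference's setting, which risks understating them.

| Bacteria | Adipocytes |
|---|---|
| Wild type | Cells grown at 37°C |
| Mutant | Cells grown at 31°C |
| Usual indole dose | Assay at 37°C |
| Overlooked protection | Overlooked capacity |

The analogy cannot say which reading suffers; that must be learned. Expect higher basal respiration in the adapted cells (about 2.5-fold is a guide, though your cell source and fuel may change this), but possibly equal maxima. Their higher maximum is evident at 31°C and can be masked at 37°C, by an unknown limit. A tie therefore shows neither unchanged capacity nor reserve lost through adaptation.

Measure both groups at each temperature, normalize to DNA, and compare within temperatures. Suspect masking when basal divided by maximal respiration approaches one in the warmed cells.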